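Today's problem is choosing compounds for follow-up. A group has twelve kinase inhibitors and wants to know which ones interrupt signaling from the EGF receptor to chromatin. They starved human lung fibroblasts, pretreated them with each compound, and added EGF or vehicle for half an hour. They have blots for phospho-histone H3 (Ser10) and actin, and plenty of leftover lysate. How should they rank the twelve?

Before ranking anything, blot those lysates with an antibody against H3K9me2S10ph, the tail carrying both dimethyl lysine 9 and phosphoserine 10. In starved fibroblasts, that is where the detectable EGF response occurs. Many ordinary Ser10 antibodies cannot bind beside the dimethyl group, so the existing blots could have you ranking noise.

Validate the new antibody on spotted unmodified, K9me2, S10ph and K9me2S10ph peptides. Only the last should light up. Keep conventional H3S10ph and total H3 on parallel blots, block with BSA, and stay within each antibody's linear range.

Now divide each band by actin and calculate fold change, F, over the matching mean without EGF. For the dual mark, percent inhibition is 100 × [1 − (F with compound − 1)/(F without compound − 1)]. Check cell cycle profiles too, because mitotic cells are loaded with this mark.

Laboratories have had mixed results with this response, so first establish that your uninhibited cells show a reproducible rise. Two hours of pretreatment with 5 µM SB747651A, an MSK inhibitor, should prevent it. Then rank your compounds.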